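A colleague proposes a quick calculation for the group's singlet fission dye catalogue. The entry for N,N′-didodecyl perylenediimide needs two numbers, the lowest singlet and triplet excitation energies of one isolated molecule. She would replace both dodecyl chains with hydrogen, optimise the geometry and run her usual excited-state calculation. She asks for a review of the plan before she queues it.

The plan is sound. Removing chains does cause trouble in computed phenylethyl perylenediimide dimers slipped about 3.2 Å lengthwise and 0.4 Å sideways, where hydrogen or methyl replacements weaken the coupling between the singlet and the triplet pair by around 40%. That coupling, however, belongs to two neighbouring molecules. Her entry concerns a single molecule and asks only for excitation energies, which hydrogen caps describe adequately for N-alkyl perylenediimides. Keeping the dodecyl chains would add cost for very little change. She should queue the job as written.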